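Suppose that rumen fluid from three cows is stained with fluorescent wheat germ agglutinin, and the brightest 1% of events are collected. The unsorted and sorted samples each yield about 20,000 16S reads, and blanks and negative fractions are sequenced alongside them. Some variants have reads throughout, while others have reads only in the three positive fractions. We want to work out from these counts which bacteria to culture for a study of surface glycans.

Let a taxon form a proportion u of the input, and let its cells sort positive with probability b. If a proportion f of all events is positive, its share of that fraction is p = u × b / f. Hence b = f × p / u, which ranks well-measured taxa.

Now take u = 0.00001 and b = 1. We expect 0.2 input reads, so usually see none. Yet p = 0.001, giving about 20 reads after sorting. Requiring input detection therefore discards a perfect binder. Substituting a pseudocount cannot rescue the estimate, since halving that arbitrary number doubles b.

Origin appears nowhere in the equation, so an intact stray soil cell can be concentrated in the same way. Reagent DNA, however, bypasses selection and should also appear in controls.

The procedure follows. List recurring, input-undetected variants without scores. Demote those at similar levels in blanks or in negative fractions of equal cell number. Culture the remainder alongside the top scorers, and accept staining only if a competing sugar, here chitin hydrolysate, reduces it. Passing establishes binding but leaves rumen residence unproven.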